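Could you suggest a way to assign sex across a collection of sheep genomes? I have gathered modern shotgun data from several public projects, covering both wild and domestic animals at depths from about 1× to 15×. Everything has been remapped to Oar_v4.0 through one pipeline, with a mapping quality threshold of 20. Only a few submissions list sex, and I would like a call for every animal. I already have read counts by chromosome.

Your counts are enough, provided you let the collection show you where the sexes separate. Although theory puts relative X coverage at 1.0 and 0.5, your pipeline should give something closer to 0.74 and 0.42, even for the deepest genomes. Borrowing the human limits of 0.80 and 0.60 would give you males, hardly any females and a tight bunch of unresolved animals.

First, normalize each count by chromosome length. Divide the X figure by each autosome's figure in turn and average the results to get Rx. Its interval is Rx ± 1.96 × SD/√26, using the standard deviation of those ratios.

Next, draw a histogram. If it has two peaks, locate them with two-cluster k-means. The higher one represents XX and should be roughly double the lower.

Finally, choose two limits between the peaks. I would begin by requiring the whole interval to exceed 0.65 for XX or lie under 0.50 for XY, leaving the remainder uncalled. Support for those exact numbers is limited, so test them on your labelled submissions.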